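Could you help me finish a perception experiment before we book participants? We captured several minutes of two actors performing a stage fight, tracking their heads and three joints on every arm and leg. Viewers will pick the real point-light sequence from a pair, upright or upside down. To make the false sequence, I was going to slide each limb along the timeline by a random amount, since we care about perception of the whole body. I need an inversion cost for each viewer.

A quick run of that design would probably show almost no inversion cost, and you might wrongly decide that viewers weren't processing biological motion. Figures with intact limbs seem to remain human-looking, so inversion degrades both choices alike. The essential change is to put the joints of each limb out of step with one another.

1. For real and false figures alike, drop the head and pick three limbs at random.
2. Take a segment of length S, about 1.5 seconds, for the false sequence, independently of the real one. Leave spare recording on either side.
3. Set the strength as k = (W − S)/S, where W is the window holding all shifted segments. Draw three offsets uniformly between −kS/2 and +kS/2. With k = 0.4, for example, they fall within 0.3 seconds of zero.
4. Deal those three offsets to the three joints of a limb, then reshuffle the same values for each remaining limb. All limbs are now disrupted internally and have the same mean offset.
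5. Plot every joint at its recorded position for time t plus its offset.
6. Show half the trajectories at a time, reassigning dots asynchronously after about 120 milliseconds to discourage tracking. Flip both sequences on inverted trials.
7. Staircase k separately for each orientation, fit 75 percent correct thresholds, and compute inverted divided by upright for each viewer. Expect roughly two.
8. Keep your original idea as a control by giving each whole limb one of the three offsets. Total perturbation is then matched, and the ratio should be roughly one. Use the same duration throughout and don't shorten it, because this control needs over twice as much viewing time.
9. Compare inverted thresholds across the schemes. They should be similar, and a gap suggests low-level cues or unequal scrambling.

These expectations rest on limited evidence from displays like yours. If you move to a lone actor, walking or continuously visible dots, try both schemes in a pilot first.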